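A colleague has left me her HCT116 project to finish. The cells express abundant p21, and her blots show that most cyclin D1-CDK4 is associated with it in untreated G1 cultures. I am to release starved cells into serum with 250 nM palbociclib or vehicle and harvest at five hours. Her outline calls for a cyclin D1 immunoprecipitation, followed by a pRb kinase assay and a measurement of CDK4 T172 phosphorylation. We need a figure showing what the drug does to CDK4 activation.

It is tempting to predict that both measurements will fall. CDK4 promotes activation of p21-bound complexes by phosphorylating p21 at S130, and most of her complexes carry p21. But that describes untreated cells. Palbociclib apparently leaves the phosphorylated, active kinase p21-free, and a cyclin antibody collects both populations. Washing should also remove the drug. I therefore expect cyclin D1 precipitates to keep their phosphorylation and activity, with the decrease appearing in p21 precipitates. Neither can stand in for the other.

1. I will confirm by DNA labeling that five hours falls within G1.
2. I will titrate the drug against whole-lysate pRb T826 phosphorylation divided by total pRb. This establishes whether it works inside the cells.
3. I will divide each lysate among cyclin D1, cyclin D3 and p21 immunoprecipitations, measuring kinase activity, CDK4, cyclin and p21 in all three.
4. On two-dimensional gels, I will divide the most acidic CDK4 form, which carries phospho-T172, by total CDK4. I will also calculate activity per recovered CDK4 and show recovery itself, since ratios hide movement between pools.
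5. I will include cultures given roscovitine throughout stimulation. In these p21-expressing cells, it should lower cyclin-bound T172 phosphorylation and prove that I can detect a loss.
6. I will deplete p21 from treated lysate, verify the depletion, and precipitate cyclin D1 from the supernatant. The active kinase should remain there.

If cellular phospho-pRb falls while the cyclin precipitates stay active, I will report effective inhibition and leave the dose alone. A decrease in the p21 precipitate is supporting evidence only, because CDK2 or CDK7 inhibition also produces it.

The expected pattern rests on qualitative blots from one line, and the idea that drug binding hinders p21 association is unproven. I will call the redistribution an inference unless my depletion supports it.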